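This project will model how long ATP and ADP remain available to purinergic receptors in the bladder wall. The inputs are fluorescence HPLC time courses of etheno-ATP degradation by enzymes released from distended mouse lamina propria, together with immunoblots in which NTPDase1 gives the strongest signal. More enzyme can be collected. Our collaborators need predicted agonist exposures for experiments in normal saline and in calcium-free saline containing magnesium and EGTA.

ATP and ADP removal will have independent rate constants in each saline. A shared slowing factor based on NTPDase1 could reverse the prediction, because EGTA with magnesium can accelerate ATP loss in this mixture while blocking ADP loss.

Enzymes will be collected in normal saline, separated from tissue and washed twice on 10 kDa filters into either 1.8 mM Ca²⁺ with 1.2 mM Mg²⁺ or 5 mM EGTA with 1.2 mM Mg²⁺. Separate reactions will receive 2 µM etheno-ATP or etheno-ADP at 37°C, alongside enzyme-free blanks. Aliquots will be quenched in cold pH 4 buffer every two minutes for ten minutes, then periodically to an hour.

Each species will be expressed as 100 × its amount / total etheno-purines. The ADP-only reaction will determine the ADP removal constant. AMP formation from ATP cannot substitute for it, since ENPP enzymes may bypass ADP. Exposure will be the area under each modelled concentration curve.

Findings vary among laboratories, so we will verify both responses in our material and restrict predictions to soluble activity.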